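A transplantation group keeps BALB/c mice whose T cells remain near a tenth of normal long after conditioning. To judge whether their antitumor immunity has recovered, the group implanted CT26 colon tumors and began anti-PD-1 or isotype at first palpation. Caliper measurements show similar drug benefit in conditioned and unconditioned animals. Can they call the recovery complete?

Dosing began at first palpation. Suppose benefit requires T-cell supply S to exceed tumor demand D. With D tiny, both hosts pass. With D huge, both fail. They differ only when S(conditioned) < D < S(normal), so equal benefit cannot prove recovery.

Therefore vary D: pilot antibody against isotype in both hosts at several sizes, including 100–200 mm³. If large tumors defeat even normal mice, give all arms chemoradiotherapy first, which probably drives expansion that depleted hosts cannot match. This reasoning comes from limited MC38 evidence, on which laboratories differ, so check it in CT26.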